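A treatment that alters how a signal is produced can seem to alter what the signal reports.

Bacteria offer one example. Removing certain export pumps raises the activity of a gene used to indicate iron starvation. The rise actually comes from an envelope stress response that also controls this gene, while other iron indicators stay level.

Cultured cells offer another. The drug bafilomycin nearly abolishes an enzyme stain for senescence, a lasting growth arrest, probably by disrupting the enzyme itself. The cells keep their other senescent features, but appear to have been cleared.

**Exercise**

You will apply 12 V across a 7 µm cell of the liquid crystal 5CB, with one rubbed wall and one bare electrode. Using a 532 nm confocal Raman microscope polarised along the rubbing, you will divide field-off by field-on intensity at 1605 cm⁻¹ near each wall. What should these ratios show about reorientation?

**Solution**

The voltage acts on the sample, but the sample is also part of the light path. The reading therefore has a second input, as the gene and stain do, though here it is optical. Switching changes the refractive index and deforms the focal volume by an amount that depends on depth.

Expect the ratios to differ, with reorientation overstated wherever switching reduces collection. Better alignment at the rubbed wall is a tempting explanation, but such a gap can be mostly optical. Its size must be measured in your cell.

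Record both the 1605 cm⁻¹ intensity, S, and the polarisation-insensitive 625 cm⁻¹ intensity, N. At each depth, calculate R = (S_off/N_off)/(S_on/N_on). Propagate the noise in N, and claim unequal reorientation only if R still differs.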